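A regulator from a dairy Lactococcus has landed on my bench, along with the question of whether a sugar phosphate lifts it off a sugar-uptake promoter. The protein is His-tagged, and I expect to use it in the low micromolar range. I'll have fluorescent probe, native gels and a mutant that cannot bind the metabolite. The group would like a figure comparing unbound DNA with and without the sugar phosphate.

I need to know which pool supplies any extra unbound DNA. With the archaeal regulator Csa3, micromolar protein precipitates DNA, and ligand increases free probe without visibly reducing the complex, probably by preventing that precipitation. It isn't established how widely this applies, so I'll include the cheap controls. My mutant can't replace them, since release and solubilization could both require ligand binding.

First I'll run the promoter beside unrelated DNA of similar length, at equal input, with and without sugar phosphate. Each probe gets a DNA-only lane, and I'll image everything, including the wells. I'll divide free, complex, well and smear signals by the DNA-only total. One minus their sum is the missing fraction, which within-lane normalization would hide.

If binding is specific, wells are clear, signal is conserved and lost complex explains the gain, I can report release from free probe and stop there.

If complex holds while well or missing signal falls, or unrelated DNA responds similarly, I'll test solubility. I'll incubate 50 μM protein and 10 μM DNA, with and without 500 μM ligand, for 30 minutes at 20 °C without detergent, and look for precipitate. Clearing would support solubilization in my more dilute gel reactions without proving it.

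Next I'll spin binding samples for 5 minutes at 6000 rpm, comparing protein and DNA levels before and after, because losses would make my nominal concentrations wrong. If much disappears, I'll first try less protein or adjusted salt or detergent, and recheck. Using microscale thermophoresis on the cleared solutions, I'll titrate both DNAs with no ligand, excess ligand and a nonbinding analogue.

Finally, I'll divide Kd with ligand by Kd without it. If the promoter ratio rises beyond replicate error and the analogue's effect, I'll report weakened binding and its size. If it doesn't, I'll report any solubility change and make no release claim.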